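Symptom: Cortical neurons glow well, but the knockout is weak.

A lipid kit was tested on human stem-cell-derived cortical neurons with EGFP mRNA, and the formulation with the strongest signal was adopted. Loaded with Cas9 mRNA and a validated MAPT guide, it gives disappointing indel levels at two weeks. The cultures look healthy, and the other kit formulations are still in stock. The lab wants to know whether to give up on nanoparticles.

Concluding that nanoparticles edit these neurons poorly would assume that you have tried the best one, and it may still be in the kit. Even a fourfold fluorescence lead can become an editing deficit, because delivering one short message differs from getting long Cas9 mRNA and a small guide working together. How often this happens is unknown, so check directly.

1. Bring back every tolerated formulation that delivered EGFP, including the faint ones.
2. Package equal masses of Cas9 mRNA and chemically modified MAPT guide in each, including your current choice.
3. Treat at least three wells each with 125 ng total RNA per 20,000 cells in 100 µL. Repeat at a lower dose in case editing saturates.
4. Sequence around day 14, allowing indels to accumulate, and record viability.
5. At each dose, divide each mean indel fraction by your current formulation's mean.

Switch if an advantage holds with new particles and another differentiation and survival is acceptable. Where differences fall within batch variation, let toxicity and price decide.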